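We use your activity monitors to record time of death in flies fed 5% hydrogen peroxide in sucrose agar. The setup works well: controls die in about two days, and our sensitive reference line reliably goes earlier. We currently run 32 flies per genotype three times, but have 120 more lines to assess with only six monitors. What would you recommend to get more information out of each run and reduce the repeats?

I'd switch to a two-stage screen, with fewer flies per line and full replication only for candidates. Keep the 5% peroxide, since the monitors already resolve a two-day survival curve well.

Run eight flies per line, twice, from independent cultures. Your 192 channels will hold 20 lines plus 16 controls and 16 sensitive reference flies, so both passes take 12 runs. Retesting the best 15 to 20 lines with 32 flies adds about four, compared with at least 60 under your current design. This will miss some subtle effects, so first subsample your existing data to see how often two sets of eight detect the smallest difference you care about. If that looks poor, or you need good estimates for every line for mapping, add a third pass.

Analyze individual death times, taken from the last beam crossing, in a mixed model with run and monitor effects. Spread each line across monitors, reshuffle which lines run together, and keep sex, age and rearing density constant. The same files also give you early activity and its decline, which can flag sluggish lines whose deaths are being called too early.

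Make the peroxide food fresh, adding it once the agar has cooled to about 45°C, and keep a second set of tubes ready for same-day reloading.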